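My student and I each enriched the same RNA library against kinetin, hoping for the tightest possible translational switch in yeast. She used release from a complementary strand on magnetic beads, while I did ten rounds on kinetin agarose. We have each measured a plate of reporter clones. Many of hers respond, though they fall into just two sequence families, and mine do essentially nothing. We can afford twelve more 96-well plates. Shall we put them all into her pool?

Put them mostly into your late agarose rounds. Her hits already repeat, so further plates will largely rediscover them. Her selection also disfavours any RNA that builds the strand-binding site into its own structure, whereas yours can retain such molecules, and one may be the tightest switch you have.

Your blank plate says little. Agarose selection asks only for binding, so switches should be scarce, and one plate will usually miss something present at one in 350. For 95% detection, screen three divided by the frequency, which here means about 1,050 clones, or eleven plates.

Use rounds eight and ten, presorted for fluorescence without kinetin. For every clone, normalise to the constitutive colour and divide the untreated value by the treated one. Follow the highest individual ratios, regardless of pool median or sequencing abundance.

Use the last plate to compare retransformed outliers with her best. Then check dose response and specificity, and try closing stems of different lengths and strengths. Nobody knows well how often agarose wins, so keep her families too. A bead-annealing test will reveal whether her route could have recovered your hits.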